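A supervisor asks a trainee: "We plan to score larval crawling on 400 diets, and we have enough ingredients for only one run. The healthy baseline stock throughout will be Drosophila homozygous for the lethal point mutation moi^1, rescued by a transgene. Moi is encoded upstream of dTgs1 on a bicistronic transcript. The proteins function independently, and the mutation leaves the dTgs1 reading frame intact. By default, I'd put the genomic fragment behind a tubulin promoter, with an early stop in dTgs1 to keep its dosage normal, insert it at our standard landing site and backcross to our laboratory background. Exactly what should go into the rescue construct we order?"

We need a stock with adequate amounts of both proteins, and the default construct supplies only Moi. It therefore assumes that the mutant chromosome still makes enough dTgs1. Independent protein functions and an intact reading frame tell us that any dTgs1 made should work, but they do not tell us how much is made.

Both proteins come from one message, and ribosomes presumably reach the downstream frame by scanning past the upstream start or by reinitiating. An upstream point mutation could change that traffic by creating a start codon or moving a stop, or could destabilize the whole transcript. A simple missense change might do nothing, but we have not been given enough to assume that. Downstream output could fall severalfold, and our engineered stop would leave the deficit uncorrected. Since Tgs1 caps small RNAs needed for splicing, a shortage could plausibly impair growth and crawling even in larvae that survive.

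Now we size the opposite error. If endogenous dTgs1 is normal, two intact transgene copies at native expression would roughly double it, and most fly genes tolerate that well. A tubulin promoter could give a much larger excess and override any normal response to diet, so native regulation is preferable. The standard landing site and backcrossing limit position and background effects, but neither would restore missing dTgs1. We are thus weighing a probably harmless twofold excess against a possible deficiency running through all 400 diets, with no second attempt.

The stop codon is the greater risk, even though we cannot say that moi^1 actually lowers dTgs1. We should order the complete wild-type bicistronic genomic fragment, with its own promoter, introns and untranslated regions, both reading frames intact and no engineered stop. Before committing the ingredients, we should confirm on standard food that the rescued homozygotes develop and crawl like our laboratory background.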